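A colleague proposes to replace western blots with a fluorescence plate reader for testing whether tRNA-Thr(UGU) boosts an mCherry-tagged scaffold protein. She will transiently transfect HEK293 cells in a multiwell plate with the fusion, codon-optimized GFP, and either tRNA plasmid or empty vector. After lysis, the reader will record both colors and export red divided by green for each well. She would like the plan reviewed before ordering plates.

The instrument is suitable, but the exported ratio needs to go. It treats green fluorescence as a measure of delivery and sample amount alone. In transiently transfected HEK293 cells, extra tRNA-Thr(UGU) increases the amount of codon-optimized GFP protein itself. This happens although the reporter contains hardly any ACA, the codon that the tRNA matches.

Reading that protein by fluorescence leaves the arithmetic unchanged. Relative to the control, red over green equals the fusion's fold change divided by GFP's fold change. A real gain would look smaller, and if the colors happened to rise equally, the software would show no effect. Close agreement among wells would give no warning, since all treated wells would share the bias.

I recommend these revisions.

1. Export the channels separately, and subtract the background of untransfected lysate from each.
2. Assay total protein in an aliquot from every well. Calculate red per microgram and green per microgram.
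3. Divide each color's value with tRNA by the same color's value with empty vector, and report both fold changes.
4. Average independently prepared transfections. Protein content accounts for the amount of material, but leaves variation in plasmid uptake in the data.
5. Reserve wells for GFP without the fusion. Give these either the largest tRNA plasmid dose or the same mass of empty vector, again in independent replicates, and compare green per microgram. A consistent difference confirms that green cannot be taken as a neutral standard in this assay.

Total protein is a practical denominator, although the tRNA could affect it too, so the results should be described explicitly as fluorescence per total protein.

With those changes, she should order the plates, add a protein assay kit, and record green as the experiment's second outcome.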